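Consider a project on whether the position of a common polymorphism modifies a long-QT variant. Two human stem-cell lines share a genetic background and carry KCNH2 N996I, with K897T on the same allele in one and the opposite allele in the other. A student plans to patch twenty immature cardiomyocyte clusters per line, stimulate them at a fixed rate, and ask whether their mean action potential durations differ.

A duration difference between such lines can be present during spontaneous beating and undetectable under pacing. Probably, faster potassium channel closure allows one line to depolarise further between beats, changing the availability of other channels, and a stimulus arrives before this develops. Paced recordings might instead just lack sensitivity. Spontaneous recording helps in either case.

The student should therefore begin with perforated-patch recordings of stable, unstimulated activity, without holding current. At least ten consecutive beats are averaged for duration at 90% repolarisation, cycle length, upstroke velocity and take-off potential. The last is read just before the upstroke, because the most negative diastolic voltage can miss the difference. Where the longer-duration line beats more slowly, clusters are compared at overlapping cycle lengths.

Pacing follows to control rate, near 1 Hz, with 3 ms pulses at 1.2–1.3 times threshold until duration settles. The fraction captured is reported, since from about 2 Hz slowly repolarising clusters can be lost. Slower pacing does not necessarily recover a hidden difference.

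The comparison should rest on both durations, prespecified and corrected for two tests.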